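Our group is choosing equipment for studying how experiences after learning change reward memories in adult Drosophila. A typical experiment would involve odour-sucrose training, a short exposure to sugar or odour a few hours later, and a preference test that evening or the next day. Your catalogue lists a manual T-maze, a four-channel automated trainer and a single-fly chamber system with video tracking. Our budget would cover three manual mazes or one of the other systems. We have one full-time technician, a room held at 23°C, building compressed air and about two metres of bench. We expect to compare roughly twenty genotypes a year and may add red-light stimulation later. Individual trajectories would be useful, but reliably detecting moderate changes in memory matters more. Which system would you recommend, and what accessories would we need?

I'd choose the three manual T-mazes. They are well established for sucrose memory, average across many flies per score, and make it easy to return groups to vials for later exposures. That matters because sucrose alone weakens the memory in a housing vial, but can leave it intact when given in the maze or with a new odour. Why the vial works is unknown, so check any other chamber against vials first. One technician can stagger training on two mazes and test on the third, which should fit your bench.

You would also need:

1. An air regulator, oil and charcoal filters, a humidifying bottle and flowmeters, plus a vacuum pump if the mazes draw air through.
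2. Separate PTFE lines and holders for 3-octanol and 4-methylcyclohexanol, starting near 1:1,000 in mineral oil and balanced with naive flies.
3. Spare training tubes, sucrose papers and 1% agar vials, including odour-free exposure vials lined with sucrose paper, or plain paper for controls.
4. A dark enclosure, odour exhaust and humidity control at 60 to 70%.
5. Clear tubes for adding 625 nm LEDs later, when you'll also need a pulse driver and retinal food.

With a standard deviation of 0.1, detecting a score difference of 0.15 takes about eight reciprocal replicates per condition, and 0.1 takes about seventeen, so run a pilot before scheduling twenty genotypes.

The automated trainer becomes the better buy if technician time is limiting, but ask for a demonstration with sucrose and confirm that it also runs the preference test. Choose the single-fly system only if trajectories or position-triggered stimulation become central.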